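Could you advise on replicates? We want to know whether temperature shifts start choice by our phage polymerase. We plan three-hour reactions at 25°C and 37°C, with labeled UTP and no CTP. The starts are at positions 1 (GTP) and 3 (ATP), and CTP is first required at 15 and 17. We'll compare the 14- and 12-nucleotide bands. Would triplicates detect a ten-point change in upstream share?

The number depends on what you're replicating, and your measurement takes a place on a gel as a molecule's identity. Different species can arrive at one place by different routes, and all get the expected name. With guanine-rich DNA, for instance, a single folded strand can run alongside multistranded assemblies and be mistaken for one.

Your starts are two positions apart, and so are your stops. Omission doesn't always halt a polymerase, and RNA that begins at 3, escapes at 15 and halts at 17 is 14 nucleotides long. It would inflate your upstream share. If warming changes the leak, you could get a highly reproducible difference with no change in initiation.

Treat that band as a maximum until you know its 5′ end. At each temperature, run a matched pilot labeled only with γ-32P ATP, without phosphatase and beside an inactive-enzyme control. Its long-to-short ratio tells you how many read-through molecules accompany each short one. Subtract their contribution from the body-labeled long band, allowing for the labeled phosphates in each RNA. Then choose your replicate number from the scatter of the corrected shares.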